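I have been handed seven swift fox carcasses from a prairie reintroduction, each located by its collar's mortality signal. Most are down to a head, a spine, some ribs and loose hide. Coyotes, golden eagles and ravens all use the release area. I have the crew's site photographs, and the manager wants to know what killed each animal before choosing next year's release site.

I should open every mouth before moving or skinning the head. A fox seized by an eagle may bite back, and the feathers can remain after the killing wounds have been eaten. If I counted only wounds that bled, I could miss eagle kills.

I'll note whether the jaws were closed, search back to the throat, photograph any feathers in place and store them dry, apart from loose ones. They need identifying, since foxes eat birds and ravens shed feathers.

After swabbing wounds for DNA, I'll skin the head, upper neck and shoulders, looking for talon punctures with hemorrhage as opposed to a coyote's paired, crushing bite. An intact skull won't exclude an eagle. Feeding eagles can sever ribs, so I'll look for tooth marks there, though ribs only tell me who fed.

Talon wounds that bled mean eagle predation. Eagle feathers in the mouth, with no sign of another killer, mean probable eagle predation. Feeding signs alone mean undetermined. The evidence is thin and comes from Arctic foxes, so I'll check the photographs for tracks and report totals with and without probable cases.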